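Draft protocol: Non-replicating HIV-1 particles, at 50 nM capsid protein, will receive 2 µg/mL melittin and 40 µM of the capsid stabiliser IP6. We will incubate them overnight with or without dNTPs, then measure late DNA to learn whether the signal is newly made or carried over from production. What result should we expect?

Comments: Leaving out one ingredient and reading only the product can mislead when something else covers for it. Plant mutants with impaired cell-to-cell transport can still show RNA spread, probably through other routes. Likewise, melittin below about 2.5 µg/mL can hide the need for IP6, possibly because remaining membrane protects the core.

That protection may well occur here, but your question concerns dNTPs, and membrane cannot replace DNA's building blocks. New synthesis will raise the signal above the no-dNTP level, whereas carryover will contribute equally to both tubes.

1. Keep the planned melittin dose.
2. Split one particle mixture between the two conditions.
3. Report the excess late copies with dNTPs as newly made DNA.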